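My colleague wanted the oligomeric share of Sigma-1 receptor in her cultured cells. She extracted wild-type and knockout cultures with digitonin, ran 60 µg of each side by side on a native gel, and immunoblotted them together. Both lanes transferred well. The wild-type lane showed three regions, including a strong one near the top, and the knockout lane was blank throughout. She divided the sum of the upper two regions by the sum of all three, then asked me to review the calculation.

Her calculation is sound. A strong top band can be background on heavily loaded native blots of RIPA lysate, and it then persists in cells lacking the receptor. Her knockout lane was blank with the same buffer, load and exposure, so all three regions depend on the receptor and belong in the total. Dropping the top would discard real signal. She should keep (top + middle)/(top + middle + bottom) and report it as the oligomeric share of the signal in her digitonin extract.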